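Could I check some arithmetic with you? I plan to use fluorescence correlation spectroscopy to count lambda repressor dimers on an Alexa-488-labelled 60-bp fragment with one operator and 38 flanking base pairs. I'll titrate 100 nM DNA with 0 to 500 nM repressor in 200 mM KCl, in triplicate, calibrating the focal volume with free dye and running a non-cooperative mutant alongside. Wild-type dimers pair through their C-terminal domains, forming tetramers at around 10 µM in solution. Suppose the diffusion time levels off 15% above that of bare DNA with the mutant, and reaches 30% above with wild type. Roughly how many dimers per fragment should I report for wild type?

My first reading is two dimers. The mutant plateau gives you the effect of one dimer on the operator, 15%, and wild type gives twice that. Diffusion time isn't linear in mass, so let me try cube-root scaling as well. Cubing 1.15 gives 1.52 and cubing 1.30 gives 2.20, making the increments 0.52 and 1.20, a ratio of about 2.3. That is crude for a rod carrying protein, but both approaches land near two.

What could undo it is the same C-terminal contact joining two repressor-bound fragments. Those particles would be slow, and the mutant wouldn't make them, so that control alone can't exclude bridging. How many could there be, though? You have at most 100 nM of occupied fragments, against a pairing constant of around 10 µM. The concentration of pairs is then roughly 0.1 squared divided by 10, in micromolar units, or 1 nM, involving about 2% of the fragments. A pair is twice as bright and counts fourfold in the correlation, so it would contribute about 4% of the amplitude. Even if pairs took 50 to 100% longer to cross the focus, they would add only a few percentage points, well short of your extra 15. Bridging would need a far tighter interaction to explain this, and nothing holds two separate fragments near each other to provide it.

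A second dimer on the same fragment does get that kind of help. It can contact the operator-bound dimer and the flanking DNA at once, and 38 base pairs leave room for it. Two weak interactions together can hold it well below the concentration needed for tetramers in solution, which also explains why the mutant stops at one.

I'd report about two dimers per fragment for wild type, most plausibly one on the operator and one bound cooperatively beside it.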